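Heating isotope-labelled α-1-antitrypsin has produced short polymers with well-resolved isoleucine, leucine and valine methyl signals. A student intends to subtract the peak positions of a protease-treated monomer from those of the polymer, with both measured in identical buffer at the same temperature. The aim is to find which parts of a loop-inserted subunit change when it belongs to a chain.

A methyl's shift reports its surroundings, so for each nucleus:

δ(polymer) − δ(reference) = [δ(polymer) − δ(fully inserted)] + [δ(fully inserted) − δ(reference)].

Only the first bracket concerns polymerisation. Convenient Glu-C cleavage leaves four strand positions empty, making the second bracket as large as about 0.3 ppm near sheet A's base. Eliminating that term requires a complete strand, and therefore cleavage at P1–P1′.

Hence, incubate chymotrypsin and antitrypsin (1:1.5 by moles) overnight at 37 °C, quench, and purify free cleaved monomer by anion exchange. Losing much of it as covalent complex costs signal but does not bias the subtraction.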